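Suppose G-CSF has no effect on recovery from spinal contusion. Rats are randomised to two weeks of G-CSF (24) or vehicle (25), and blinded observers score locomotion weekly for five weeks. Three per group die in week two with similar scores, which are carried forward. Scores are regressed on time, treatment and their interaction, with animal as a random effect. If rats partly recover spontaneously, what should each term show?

Carrying scores forward freezes six rats at early values while the survivors improve. This could create a treatment-by-time interaction if one arm lost more animals, lost them earlier or lost them at different scores. Here the timing and scores match, and the proportions are 12.5% and 12%. Each group's later improvement is therefore diluted by about an eighth. Even if survivors gained another eight points, the artificial difference between groups would be only about 0.04 points, far too small to matter.

Recovery also tends to rise quickly and then level off, so a straight line with only a random intercept describes individual trajectories imperfectly, particularly the frozen ones. This can make standard errors too small, which a random slope would help address, but the same shape occurs in both arms and favours neither.

The time term should be clearly positive, reflecting spontaneous recovery, although somewhat smaller than it would be among survivors alone. The treatment term, which represents the group difference at time zero, should be near zero because allocation was random. The interaction, which tests whether G-CSF changes the rate of recovery, should also be near zero and ordinarily nonsignificant. The animal random effect should capture persistent differences between rats, with some extra variance from the frozen scores. The two mean curves should rise together and essentially overlap.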